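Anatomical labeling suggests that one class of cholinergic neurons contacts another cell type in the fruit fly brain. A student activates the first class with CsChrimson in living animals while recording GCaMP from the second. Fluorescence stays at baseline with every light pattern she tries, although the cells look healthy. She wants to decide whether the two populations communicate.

**1. Why can't she conclude that they don't?**

Inhibition in the living brain can hide the whole calcium response across stimulation patterns.

**2. What should she do next?**

She should apply 150-300 µM picrotoxin plus 50 µM CGP54626 for 15 minutes to block inhibitory receptors, then stimulate again in the drugs while imaging the dendrites.

**3. What would count as evidence?**

Responses must be locked to the light and absent in equally drugged flies lacking retinal, because disinhibition releases spontaneous activity. That supports a functional pathway, though not necessarily a direct one.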